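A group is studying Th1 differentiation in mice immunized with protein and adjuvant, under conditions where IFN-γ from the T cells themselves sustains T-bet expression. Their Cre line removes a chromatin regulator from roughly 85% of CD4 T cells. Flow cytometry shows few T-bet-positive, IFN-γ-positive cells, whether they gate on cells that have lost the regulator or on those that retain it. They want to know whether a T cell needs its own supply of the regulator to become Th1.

Model each cell's response as its competence multiplied by the shared IFN-γ signal. When most producers are disabled, that signal approaches zero, so deleted and undeleted cells both fail. Their similarity therefore cannot exclude an intrinsic requirement.

Revealing competence requires restoring the signal. In mixed bone marrow chimeras, the gene-sufficient fraction is 1 − (mutant share × deletion efficiency). Equal parts of congenically marked wild-type and mutant marrow raise it from 15% to nearly 60%. Immunize after eight weeks and compare donors within each mouse. Mutant cells lagging behind robustly responding wild-type cells have an intrinsic defect.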